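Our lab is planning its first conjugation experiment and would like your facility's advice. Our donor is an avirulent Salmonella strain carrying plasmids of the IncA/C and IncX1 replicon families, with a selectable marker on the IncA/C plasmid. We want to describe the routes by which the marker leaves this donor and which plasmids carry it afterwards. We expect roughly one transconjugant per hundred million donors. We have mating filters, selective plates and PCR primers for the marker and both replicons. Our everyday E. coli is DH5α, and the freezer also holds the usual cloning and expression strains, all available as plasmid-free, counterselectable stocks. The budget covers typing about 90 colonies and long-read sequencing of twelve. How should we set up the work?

The easy plan is to mate into DH5α, pick 90 colonies and sequence twelve. But one transconjugant per hundred million donors suggests that the IncA/C plasmid barely transfers unaided. The marker might leave by fusion with IncX1, transposition onto it, or mobilization in trans. What besides the route decides which products I see?

Each must enter the recipient, replicate and survive selection. DH5α lacks EcoKI restriction and functional RecA, so it should admit and preserve incoming DNA fairly well, and I can largely dismiss destruction or scrambling after arrival. That doesn't make it neutral, though. Its surface affects mating, and its background, including altered gyrase, could favor some large plasmids over others. With one recipient, I could mistake its preferences for the donor's repertoire, and no amount of sequencing would tell me. Results on such recipient bias are mixed between labs, and I can't predict its direction, but other recipients are already in the freezer.

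Would dividing the colonies cost too much? Thirty per host gives about a 95% chance of catching a route that makes up a tenth of that host's events. If the hosts agree, I can pool them and lose little. That calculation needs independent events, so colonies should come from separate filters.

Could some colonies be no transfer at all? Spontaneous resistance to nalidixic acid or rifampicin can arise at around this frequency. An escaped donor would carry the marker and both replicons, mimicking a cointegrate by PCR. Lactose won't distinguish it from DH5α, but indole will.

I'll use DH5α, HB101 and BL21 side by side, with independent donor cultures split among them and several billion donors per mating, aiming for thirty independent isolates each. Only indole-positive colonies go on to the three PCRs. The twelve sequencing slots will cover the different combinations of host and PCR pattern, with priority for marker-positive isolates lacking IncA/C and those carrying both replicons. I'm fairly confident this will capture the common routes, which I'll report by recipient.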